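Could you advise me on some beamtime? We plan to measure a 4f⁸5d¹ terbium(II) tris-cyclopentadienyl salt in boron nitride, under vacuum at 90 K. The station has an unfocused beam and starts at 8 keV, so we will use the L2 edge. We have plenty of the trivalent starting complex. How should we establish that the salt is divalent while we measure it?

Your compound and its oxidized form differ by one diffuse electron, which hardly moves an absorption peak. Whenever relatives overlap like that, the signal tends to be credited to the one you hoped for. Brain researchers face this with a blot band that has the size of an amyloid cluster but may come from tau protein. At L3, your two main peaks would lie within about 1 eV, and I suspect the same at L2, so terbium(III) could be counted as terbium(II).

At L3, the second derivative tells them apart. The precursor has an extra minimum 2–3 eV below the main peak, and reduction removes it. You must validate that at L2. Record the precursor, the salt and a 1:1 mixture with a calibration foil, keeping settings and smoothing identical. Look for a reproducible precursor minimum that weakens in the mixture. If you find one, its absence from an equally clean spectrum of the salt supports a mostly divalent sample. If you don't, move to a station that reaches L3.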